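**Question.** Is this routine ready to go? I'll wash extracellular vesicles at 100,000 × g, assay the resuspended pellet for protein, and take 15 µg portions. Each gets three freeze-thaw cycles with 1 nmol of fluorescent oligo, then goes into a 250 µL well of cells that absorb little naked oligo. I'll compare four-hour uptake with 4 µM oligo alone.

**Best answer.** A small prep and an ultracentrifuge do invite a question about what gets thrown out. Discarding part of a sample can make something real look absent, as when genome-phasing software clips unaligned sequence and genes disappear with it. Likewise, re-pelleting 15 µg of loaded vesicles can remove nearly all their oligo signal, probably through poor recovery.

For that to happen, though, the separation must fall between loading and dosing. Yours comes before the oligo is added, and you measure out the vesicles afterwards. It can reduce your stock, but cannot take away loaded cargo.

Run it as written. Each well receives the entire loading mixture, and your control matches its 4 µM total oligo. Wash the cells at four hours and subtract the control fluorescence.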